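Fluorine-18 labelling is meant to attach a radioactive atom to a tracer while preserving everything else. With protected amino acid esters, however, the hot, basic mixture can also scramble handedness. Even a neutral eluting salt offers little protection, probably because it flushes basic ions from the fluoride cartridge.

PCR can also exceed its brief. When two splice variants are amplified together, a strand of one can anneal to a strand of the other, giving extra gel bands that resemble undiscovered transcripts. The mechanisms differ, but both procedures create forms that were not supplied, and repetition simply creates them again.

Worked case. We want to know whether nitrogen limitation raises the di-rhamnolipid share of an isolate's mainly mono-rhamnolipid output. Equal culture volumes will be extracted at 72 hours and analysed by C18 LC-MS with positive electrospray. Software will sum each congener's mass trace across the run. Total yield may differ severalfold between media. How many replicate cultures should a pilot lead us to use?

A replicate calculation presumes that the signal belongs to the sample, yet this signal arises through an energetic transformation whose side products would recur in every run. The source stands where the labelling vial or PCR tube stood, and di-rhamnolipid ions are the potentially manufactured form. Their share could read high. An ion built from two molecules should also be favoured in richer extracts, so a yield difference might appear as a reproducible change in composition.

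Settle the assignments before estimating variance. Mono-rhamnolipids can apparently acquire a second rhamnose during electrospray, so a heavier ion is not necessarily the parent. Overlay the pilot's paired traces, such as m/z 527.3191 and 673.3770. Integrate di-rhamnolipid only at its own, normally earlier, peak, verified with a standard. Exclude weak signal that exactly follows the mono-rhamnolipid peak as a suspected artifact, and test pure mono-rhamnolipid across the expected concentration range. Calculate the number of cultures from the variation in those corrected shares.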